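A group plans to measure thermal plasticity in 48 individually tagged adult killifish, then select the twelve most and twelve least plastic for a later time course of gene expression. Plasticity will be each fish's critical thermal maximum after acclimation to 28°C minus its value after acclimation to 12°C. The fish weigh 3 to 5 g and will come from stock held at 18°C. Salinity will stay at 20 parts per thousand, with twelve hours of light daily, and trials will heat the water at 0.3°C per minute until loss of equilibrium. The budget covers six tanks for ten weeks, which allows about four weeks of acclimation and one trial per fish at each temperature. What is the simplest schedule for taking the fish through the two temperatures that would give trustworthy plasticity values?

The usual choice would be a crossover, with half the fish going cold first and half warm first. That protects the average plasticity against order effects, but you are selecting individuals, so what each fish carries into its second trial matters more.

A warm-first fish must lose its warm acclimation, and any hardening from its first trial, at 12°C, where physiological adjustment is slow. Any tolerance left after four weeks would shrink its apparent plasticity. A cold-first fish makes its second adjustment at 28°C, where four weeks should be ample. A crossover could therefore fill your extreme groups partly by order. Subtracting each order's mean would remove a shared offset, but not individual differences in how quickly tolerance is lost.

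With a single order, any shared effect of time or prior testing shifts all values equally and leaves the ranking intact. Going cold first also requires only the modest drop from 18°C and puts the hottest trial last. Growth or reproductive condition could still diverge at 28°C, but that applies in either order, and salinity and day length are fixed.

I would take all 48 fish through 12°C first and 28°C second, eight per tank. Allow three days for cooling, 28 at 12°C, two for trials, two for recovery, five for warming, 28 at 28°C and two for trials: 3 + 28 + 2 + 2 + 5 + 28 + 2 = 70 days. Because errors in both trials enter each difference, have one observer call every endpoint, blind to earlier scores. Also account for tank effects before ranking.

I am fairly confident that this gives the best ranking your budget allows. Expect the selected groups to differ less than their scores suggest, since single trials will put some fish at the extremes by chance.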